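Once a response has reached its maximum, extra activity behind it is invisible, and so is the loss of that extra activity. Bacteria illustrate this with sensor kinases, enzymes that relay signals to genes. A mutation can slow the kinase severely while its reporter gene responds in full, so an important amino acid is labelled dispensable.

Ageing mice offer a similar pattern. Sounds generated by the inner ear's outer hair cells can stay near youthful levels after many of those cells die. The cause is unsettled, but the remainder may be adequate. Both tests reassure us about something badly depleted.

**Exercise**

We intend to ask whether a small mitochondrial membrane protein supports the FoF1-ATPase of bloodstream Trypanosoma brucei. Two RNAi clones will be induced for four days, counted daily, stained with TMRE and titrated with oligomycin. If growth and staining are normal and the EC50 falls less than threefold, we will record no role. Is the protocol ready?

**Solution**

The protocol infers an intact component from outputs that need only part of it, and so leans towards false negatives. Residual ATPase matches the slowed kinase or surviving hair cells, while growth and TMRE match the reporter or the sound. Both can be normal with over 90% of a subunit missing. Even strong knockdowns shift oligomycin's EC50 only two- to threefold, so a real subunit could be recorded as having no role.

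Replace oligomycin with carboxyatractyloside, which inhibits the carrier importing the enzyme's ATP. Shifts of tenfold or more are possible, although this is a thinly documented property of these cells that neither analogy predicts.

Pilot with an OSCP knockdown. Then span about four orders of magnitude, up to millimolar doses, and calculate uninduced over induced EC50 from resazurin readings. Derive the cutoff from parental variation, and follow any hit with blue native and carrier immunoblots.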